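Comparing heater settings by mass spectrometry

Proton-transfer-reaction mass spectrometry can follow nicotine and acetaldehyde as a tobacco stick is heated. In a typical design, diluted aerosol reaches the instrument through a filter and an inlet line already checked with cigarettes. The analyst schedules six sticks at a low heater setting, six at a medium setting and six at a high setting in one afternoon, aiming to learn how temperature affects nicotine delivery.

Give every setting its own clean inlet, and compare the earliest sticks from each. In an unbroken sequence, residue accumulating ahead of the detector can become an ever larger reservoir for nicotine. The last setting then seems to deliver less, and more slowly, than it really does. Discarding initial sticks to condition the inlet makes matters worse, and shuffling the order merely spreads the loss around. Cigarettes may pass through the same hardware without revealing it.

First run ten or more sticks at each setting, starting from a washed line and a new filter. Follow the integrated nicotine signal and the delay of its peak behind acetaldehyde. Retain only the initial sequence in which the peaks stay together and the integral holds up. Three or four sticks is a reasonable first guess. Replicate with short runs of that length, cleaning between them, and compare the run means.

The effect arises upstream of the detector, but direct evidence is confined to an FTIR rig. Establish its onset locally, and confirm that cleaning reverses it.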